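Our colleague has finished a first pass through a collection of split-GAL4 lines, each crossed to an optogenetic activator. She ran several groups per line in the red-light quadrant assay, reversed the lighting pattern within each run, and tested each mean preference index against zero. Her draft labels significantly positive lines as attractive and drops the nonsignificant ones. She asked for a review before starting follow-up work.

Rerun the lines alongside an empty split-GAL4 crossed to the same activator stock, and judge every line against that control. Include the discarded lines, since they may hold the aversive neurons.

Flies with empty hemidrivers and the effector can favour red light. If yours do, some "attractive" lines may simply be at baseline, while lines near zero may be pushing flies out of the light. Reversing the pattern cannot fix this, because the attraction follows the light. Nor would an indifferent empty conventional GAL4 settle it, since the two empty drivers can behave differently.

Interleave the genotypes with matched rearing, retinal and illumination. Report each line's mean minus the control mean, with standard error √(s₁²/n₁ + s₂²/n₂), where s is the standard deviation among groups and n is their number. Adjust for multiple testing, and reserve "no effect" for intervals within a preset margin.

How widely this attraction occurs is not established. If your control stays tightly at zero, most of your significant calls should survive. Until you know, describe the distributions without assigning valence.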